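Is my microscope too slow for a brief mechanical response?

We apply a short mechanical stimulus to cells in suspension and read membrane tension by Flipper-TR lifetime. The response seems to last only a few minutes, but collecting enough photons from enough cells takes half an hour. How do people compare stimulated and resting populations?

Best answer: Scanning faster costs photons, so stop the response instead. Stain the cells alive, stimulate them, and immediately fix in 4% paraformaldehyde for 15 minutes at room temperature. Membranes fixed while stretched can still show longer lifetimes, which gives you time to scan. Any wait before fixing lets the difference fade.

Process resting cells identically. Because validation is limited, also fix an isotonic sample and a hypoosmotically swollen one, and confirm that swelling reads higher before believing a negative result. Report only relative changes between fixed groups.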